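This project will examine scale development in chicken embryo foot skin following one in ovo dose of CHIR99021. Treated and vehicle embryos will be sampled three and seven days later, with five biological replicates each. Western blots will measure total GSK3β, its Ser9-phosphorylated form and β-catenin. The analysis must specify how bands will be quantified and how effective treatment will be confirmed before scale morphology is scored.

Total GSK3β will be analyzed as an outcome and will serve as neither a loading reference nor an eligibility test. The conventional assumption that an inhibitor leaves its target's band unchanged fails in embryonic goose skin, where CHIR99021 reduces the signal from four to twelve days after dosing, with later recovery or overshoot. Whether chicken skin behaves similarly, particularly at three days, will be determined from our own replicates.

All targets will be normalized individually to β-actin and compared with vehicle samples of the same age. Total-protein staining will test whether actin changes with treatment.

Phosphorylated and total GSK3β will be tabulated beside their ratio, because a smaller total alone would inflate it. Ser9 status will not determine eligibility, as the inhibitor does not depend on it.

Before rules are finalized, we will assess whether elevated β-catenin separates treated embryos from control variability at each time. LEF1 and c-Myc will be tried if it does not do so clearly. Batches showing a downstream response at comparable loading will proceed to scoring, whatever their total GSK3β.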